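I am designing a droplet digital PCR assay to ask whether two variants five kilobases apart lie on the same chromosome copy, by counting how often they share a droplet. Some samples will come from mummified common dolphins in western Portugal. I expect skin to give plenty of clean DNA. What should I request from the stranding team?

Request plenty of muscle, frozen at −20 °C, plus skin in 96% ethanol. Your variants stay linked only on unbroken molecules. Although mummified skin yields more and cleaner DNA, frozen muscle yields longer pieces, perhaps partly through milder processing. Size each extract by electrophoresis, as concentration won't reveal breakage. Since labs report differing results, first compare both tissues from a few animals, digested equally long, by gel and long cetacean-specific PCR. Make your droplets from muscle unless skin amplifies better.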